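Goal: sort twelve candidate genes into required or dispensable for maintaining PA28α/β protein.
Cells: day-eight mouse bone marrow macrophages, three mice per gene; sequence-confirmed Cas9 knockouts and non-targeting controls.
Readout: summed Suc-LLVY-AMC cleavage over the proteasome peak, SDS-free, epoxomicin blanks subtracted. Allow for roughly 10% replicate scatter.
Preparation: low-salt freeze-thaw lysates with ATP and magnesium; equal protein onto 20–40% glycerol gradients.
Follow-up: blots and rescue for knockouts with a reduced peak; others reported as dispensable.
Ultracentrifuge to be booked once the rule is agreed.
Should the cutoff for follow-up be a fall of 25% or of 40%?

With 10% scatter and three mice per group, the difference between means has a standard error of about 8%. A 25% fall is roughly three standard errors and a 40% fall about five. But would losing all PA28α/β produce either?

In the macrophage, some PA28 is free, some caps 20S cores, and some sits in hybrids with a 19S cap. Only the bound portion stimulates peptide cleavage, so a knockout could deplete the free pool with little change in activity.

What survives preparation? Low salt favours PA28 binding, which removes the concern about salt stripping it away. During a long spin, however, complexes can still dissociate, and released PA28 trails behind the proteasomes, outside the fractions being summed. Meanwhile, ATP and magnesium preserve 26S proteasomes, which cleave Suc-LLVY-AMC efficiently without any PA28.

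At the assay, omitting SDS avoids artificially opening latent cores, and epoxomicin blanks remove the contribution of other proteases. Neither distinguishes PA28-driven cleavage from 19S-driven cleavage. The final sum therefore contains an unknown, possibly small, PA28 contribution, and labs disagree on how much its loss shows in this assay. If that were 15%, complete loss of the protein would typically miss both cutoffs, and a required gene would be reported as dispensable.

Would the follow-up catch this? Blots and rescue could expose false hits, such as genes needed for core assembly, but knockouts with a normal peak would never be blotted. Confirming the edits by sequencing does not close that gap either.

The question concerns protein abundance, and 36 knockout lysates plus controls fit on a few gels, for much less work than the same number of gradients.

Adopt neither cutoff, and leave the ultracentrifuge unbooked. Run quantitative PA28α and PA28β blots on whole-cell SDS lysates from all twelve knockouts and their matched controls, with a control dilution series to establish the linear range. Take reproducible reductions to rescue, and call a gene dispensable only when both subunits are maintained.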